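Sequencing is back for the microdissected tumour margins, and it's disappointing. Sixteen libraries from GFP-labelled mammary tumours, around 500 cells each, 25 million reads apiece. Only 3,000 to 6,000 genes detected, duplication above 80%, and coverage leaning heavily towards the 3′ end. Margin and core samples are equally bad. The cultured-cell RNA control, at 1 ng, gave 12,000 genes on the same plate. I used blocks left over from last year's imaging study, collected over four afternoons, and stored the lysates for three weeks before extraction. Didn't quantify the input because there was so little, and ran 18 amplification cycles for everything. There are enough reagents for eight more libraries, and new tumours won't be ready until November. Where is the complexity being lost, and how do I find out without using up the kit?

My best bet is that the complexity was already gone in the blocks. Tissue prepared for GFP imaging is usually formaldehyde-fixed and handled without RNase precautions, so check last year's protocol first. Damaged RNA gives 3′ bias with oligo-dT priming, and crosslinked RNA barely extracts without proteinase K and heat.

Next comes degradation during sectioning and capture, especially if slides sat out all afternoon, followed by poor extraction recovery. Three weeks in lysis buffer should be harmless at −80 °C, though warmer storage is suspect. The control largely clears the kit, and 18 cycles mostly exposed how few usable molecules went in. Fewer cycles won't restore them.

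You can separate these without making a library. From two or three blocks, extract a freshly cut section, a section after slide preparation, and one left out for a typical session. Add 500 captured cells extracted immediately, and pass 1 ng of control RNA through the same extraction. If the blocks were fixed, also extract an adjacent section with an FFPE kit. Run the section extracts on a Bioanalyzer Pico chip, and test everything by RT-qPCR with short 5′ and 3′ housekeeping amplicons, using separate reagents and 1 ng of untouched control as the reference.

Poor RNA in the fresh section implicates the blocks, while a large gain with the FFPE kit points to crosslinking. If quality falls on the slide, use fresh ethanols and finish each slide within 30 minutes. If control RNA is lost, switch to a picogram-scale extraction with a small elution volume.

Spend two libraries only once captured material approaches the control by qPCR, collecting 2,000 cells or more if needed. Fragmented RNA with a DV200 above roughly 30% is better served by a random-primed kit for degraded samples. Below that, save the reagents for November.

On the first new tumour, try sucrose without fixative, which can keep bright eGFP visible while sparing the RNA. Perfuse with PBS then 20% sucrose, soak overnight in cold 30% sucrose, and freeze in isopentane at −40 °C. This is a brain method and may not suit tumours, so check fluorescence and RIN on a dehydrated, dried slide. As a fallback, snap-freeze part of each tumour immediately, and lightly fix the facing piece as a GFP guide.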